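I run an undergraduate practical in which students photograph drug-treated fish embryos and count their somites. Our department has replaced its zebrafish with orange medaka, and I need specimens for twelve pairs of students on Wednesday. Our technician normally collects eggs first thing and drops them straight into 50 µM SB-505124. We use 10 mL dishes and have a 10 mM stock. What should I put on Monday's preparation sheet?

Move the dosing to the afternoon, or your class may have only debris to examine. Unlike zebrafish, medaka break apart if this inhibitor arrives before they are blastulae. Write: "Hold eggs at 28 °C for 6–8 hours from fertilization. Select blastulae that have not begun gastrulating. Add 7.5 µL of stock per 10 mL dish, making 7.5 µM, and do not rinse." Students should find somites missing, the nervous system severely affected and many embryos with one eye. Experience across strains is lacking, so rehearse with one clutch and a solvent dish.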